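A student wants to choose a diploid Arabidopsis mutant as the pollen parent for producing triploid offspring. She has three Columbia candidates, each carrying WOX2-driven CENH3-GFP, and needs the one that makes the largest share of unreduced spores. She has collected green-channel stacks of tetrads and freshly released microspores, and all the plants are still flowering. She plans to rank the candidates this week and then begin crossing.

**1. The usual approach is to count dots in these clear young cells. Why does it fail?**

The reporter is not yet visible. Meiocytes, tetrads and young spores instead typically show one autofluorescent dot, even without a transgene, which lasts until the mid-uninucleate stage. Reduced and unreduced spores could both score one.

**2. What should she image instead?**

She needs enlarged, vacuolate, late uninucleate microspores. Their single nucleus is labeled and still decondensed, whereas mitosis brings doublets and then hard-to-read nuclei. Because experience varies between labs, she should first compare bud series from normal diploid reporter and nontransgenic plants under matching settings. Where the false dot has vanished and nuclear dots are distinct, she should stack entire nuclei, scoring three replicates of at least 100 nondividing spores per line, including the diploid control.

**3. How should she rank the candidates?**

She should divide the number of spores with ten dots, or just under, by the total scored. Neighboring centromeres can merge, so demanding exactly ten would miss some probably unreduced spores.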